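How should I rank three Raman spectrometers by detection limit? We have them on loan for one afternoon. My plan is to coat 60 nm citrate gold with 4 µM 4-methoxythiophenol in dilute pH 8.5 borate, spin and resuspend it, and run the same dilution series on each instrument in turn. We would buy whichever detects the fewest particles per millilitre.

Change the reporter first. Methoxy aggregates this colloid, costing most of its plasmon absorbance after spinning, so your nominal particle concentrations would be wrong and settling clumps could distort the ranking. Polar amino and hydroxy groups are even worse. Freshly coated particles stay dispersed when the para group's Hammett constant σp exceeds roughly −0.2, so start from high-σp nitro, cyano or trifluoromethyl, then pick a band all three instruments cover. Make the series that afternoon with 4-nitrobenzenethiol, diluting in the same borate, and rank detection limits at 1336 cm⁻¹.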